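A porous insert keeps two cell populations apart to test whether lipid can pass between them without contact. It can show no transfer even when unfiltered medium from the donors delivers lipid, possibly because its pores hold back large carriers.

Catheter pieces implanted under rodent skin test antibiotics against biofilm. An active drug can fail in intact tubes yet work in split ones, probably because host tissue plugs the bore. In both cases, something that never arrived may be mistaken for something that has no effect.

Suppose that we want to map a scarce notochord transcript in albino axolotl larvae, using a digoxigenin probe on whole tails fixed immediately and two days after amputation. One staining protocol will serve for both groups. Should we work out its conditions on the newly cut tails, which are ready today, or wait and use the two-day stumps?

The groups differ in what lies between the reagents and their target. A method tuned where the route is clear tends to report too little where it is obstructed. Here the probe corresponds to the lipid or drug, and skin growing over the cut notochord to the filter or plug. Older stumps could therefore suggest, wrongly, that the gene has switched off. An insert can be left out, but healing is part of this experiment, so the reagents must be helped through.

Wait, and calibrate on the healed stumps. In Xenopus, conditions that stain a fresh cut can miss real notochord expression a day later. Detection returns with 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. For axolotl, these are starting values and the problem is a suspicion. Test it by hybridizing sections of two-day stumps, then adjust digestion until whole mounts reveal any signal that the sections show.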